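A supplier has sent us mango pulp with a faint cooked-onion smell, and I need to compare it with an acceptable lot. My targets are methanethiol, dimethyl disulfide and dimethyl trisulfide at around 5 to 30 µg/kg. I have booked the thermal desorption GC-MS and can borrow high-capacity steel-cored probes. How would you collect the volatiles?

I would skip those probes, because even carbon-coated versions can leave methanethiol undetected, and polysulfides may read high. Hang one glass-jacketed PDMS stir bar beside a thin-film SPME device over 3 g of pulp plus internal standard in a capped 20 mL vial. Leave it undisturbed for 150 minutes at 40 °C, desorb both in a single tube, and quantify against standards in mango. Findings vary from lab to lab, so first add just methanethiol, around 10 µg/kg, and check that its peak alone increases.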